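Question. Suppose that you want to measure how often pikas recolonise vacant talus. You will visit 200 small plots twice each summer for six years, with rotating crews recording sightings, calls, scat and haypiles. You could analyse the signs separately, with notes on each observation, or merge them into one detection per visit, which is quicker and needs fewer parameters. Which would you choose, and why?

Model answer. The aim is to count uncommon events among many occasions when nothing changes. In any such search, even a low error rate can yield as many apparent events as real ones. Yeast geneticists meet this when scanning thousands of markers for loss of one parent's version: short runs suggesting a loss can be false, probably through genotyping mistakes.

The uneventful cases here are plots that stay vacant. One old pellet judged fresh creates a colonisation, and a correct blank the next summer creates an extinction. Merged records would therefore tend to exaggerate turnover, making pikas seem better at resettling talus than they are.

I would keep the signs separate, but that alone changes little. Each needs its own probability of being reported on occupied plots and on empty ones. To make both estimable, crews should grade individual finds by fixed rules. Fresh scat stuck together by mucus confirms occupancy, as does a confident sighting. Loose fresh scat alone is ambiguous, as are lone haypiles and calls, which are easily misplaced across a small plot's edge. I would set false detection to zero only for confirming records, and calculate recolonisation from the modelled yearly states.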